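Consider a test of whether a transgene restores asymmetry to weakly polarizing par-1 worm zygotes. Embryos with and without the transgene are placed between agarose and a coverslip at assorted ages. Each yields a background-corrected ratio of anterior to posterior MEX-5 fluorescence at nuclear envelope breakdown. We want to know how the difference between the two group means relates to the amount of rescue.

Each ratio reflects both genotype and any disturbance from compression during polarity establishment. Write a group's mean as G + fD, where G is its undisturbed mean, f the fraction mounted early, and D their average shift.

With identical mounting, apparent rescue is (G₁ − G₂) + f(D₁ − D₂). Robust and weak embryos may respond differently, so the second term need not vanish.

Therefore make f zero. Let embryos polarize in the mother, admitting only those whose maternal pronucleus began migrating before coverslip contact. Two visible pronuclei cannot guarantee this.

Evidence is confined to one allele and D is unknown, so estimate it by comparing early and late mounts, checking spread too.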